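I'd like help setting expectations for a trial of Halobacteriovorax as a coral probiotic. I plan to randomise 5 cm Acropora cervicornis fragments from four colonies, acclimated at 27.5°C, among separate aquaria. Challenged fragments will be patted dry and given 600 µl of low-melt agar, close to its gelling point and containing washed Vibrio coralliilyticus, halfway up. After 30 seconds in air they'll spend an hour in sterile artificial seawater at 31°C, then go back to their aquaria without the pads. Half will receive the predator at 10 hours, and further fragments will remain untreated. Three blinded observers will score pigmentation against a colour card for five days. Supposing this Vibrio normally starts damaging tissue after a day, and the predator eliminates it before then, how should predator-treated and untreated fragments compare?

Agar overlays and pads are borrowed from work on microbes and other small specimens that tolerate brief warmth and a temporary diffusion barrier. Applying one to coral assumes that a thin layer of tissue, containing heat-sensitive symbionts, can tolerate the same treatment. This matters because only the challenged fragments receive pads, so any paling caused by application would look like a failure of the predator.

Heat is the first candidate. Low-melt agar near its gelling point is typically at roughly 25 to 35°C, and 600 µl holds little heat. Against damp tissue over a solid skeleton, followed by immersion after 30 seconds, any excess should disappear within a minute or two. Injury on that timescale would need substantially hotter agar. The hour at 31°C is also small compared with the days of exposure that usually cause bleaching at that temperature.

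Drying and covering are the other candidates. Acropora cervicornis has delicate tissue that can be rubbed off, but gentle patting and half a minute in air are comparable to routine fragging. Agar is mostly water and lets oxygen diffuse through it, and although the bacteria will consume some, the pad covers only part of the fragment for an hour. Mucus release and polyp retraction are likely, but several days of measurable pigment loss would require real tissue injury or symbiont loss, which is unlikely from this exposure. A few fragments given sterile pads would confirm this.

If the predator removes the Vibrio before damage begins, predator-treated fragments should look essentially like the untreated, unchallenged ones throughout the five days. Both should stay near their starting colour scores, with intact tissue and at most a slight, transient mark at the pad site. Challenged fragments without the predator should diverge after about a day, with paling or tissue loss probably starting where the pad sat.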